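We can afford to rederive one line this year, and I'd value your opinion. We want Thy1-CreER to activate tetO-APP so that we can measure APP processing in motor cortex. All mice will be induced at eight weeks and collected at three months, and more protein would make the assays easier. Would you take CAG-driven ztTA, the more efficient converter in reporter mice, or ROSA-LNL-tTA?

The heavy tamoxifen mortality that people fear in old mice is a much smaller risk at eight weeks, so it needn't steer this choice. Look instead at the use of a stand-in readout to choose a part. A benchmark shows that one complete pathway works. Swap its input or output and some step may stop working, taking all of the expression with it.

Your benchmark is a reporter, and your output is APP. By reaching for a little more protein, you could spend the year's budget and get none.

Take ROSA-LNL-tTA. Its modest promoter supports a bit over twice endogenous APP in cortex in this cross, where ztTA leaves the transgene undetectable. That is an empirical finding from one source, with no established mechanism. Keep the first litters for verification, with about four induced triples and equal numbers of untreated triples, nontransgenics, responder-only and converter-plus-responder mice. Harvest a fortnight after tamoxifen, and expand only if 6E10 detects human APP and Y188 shows a total clearly above the nontransgenic level.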